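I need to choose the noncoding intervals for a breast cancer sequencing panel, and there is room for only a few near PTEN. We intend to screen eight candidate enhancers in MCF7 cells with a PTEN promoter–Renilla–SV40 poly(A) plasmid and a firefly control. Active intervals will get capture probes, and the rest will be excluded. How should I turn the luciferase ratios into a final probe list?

Expand the screen before choosing probes, because your panel cannot find variants in an enhancer you wrongly excluded. In MCF7 cells, a PTEN promoter reporter can show no gain, or even a loss, with SV40 while the same enhancer increases output from a weak proximal polyadenylation site. More transcripts probably get processed at that site, although it is unsettled whether cleavage, elongation or termination is the target.

Make a second version of every plasmid, including the promoter-only control, in which PTEN's proximal site and about 100 bp of its surroundings fully replace SV40. Transfect equal molar amounts and read at 24 hours. Work out the normalized enhancer fold change separately for each ending, then take proximal over SV40. A value above one by more than replicate scatter flags an effect your original screen would understate or miss.

Next, perturb the intervals you might exclude and measure endogenous isoforms and total mRNA, both untreated and after a day at pH 6.5. A PTEN enhancer can be needed for the acid-induced short-isoform switch while barely affecting resting expression. Keep an interval eligible for probes if it boosts either reporter or affects endogenous isoforms.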